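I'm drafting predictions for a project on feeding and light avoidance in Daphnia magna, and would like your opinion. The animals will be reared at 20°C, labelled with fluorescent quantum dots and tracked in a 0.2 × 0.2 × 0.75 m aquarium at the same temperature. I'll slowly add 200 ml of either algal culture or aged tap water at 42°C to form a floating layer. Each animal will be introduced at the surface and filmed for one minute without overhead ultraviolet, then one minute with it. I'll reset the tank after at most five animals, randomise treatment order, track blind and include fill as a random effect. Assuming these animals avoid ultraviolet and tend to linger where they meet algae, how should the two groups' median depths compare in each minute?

The warm addition floats because it is less dense, making a layer about 5 mm thick that animals meet on release. Might the warmth itself move them? It could, but such a thin layer sheds heat quickly, and both treatments get the same volume at the same temperature, so it shouldn't separate the groups.

In the first minute, then, I'd expect the algae group to be shallower, lingering near the food while controls wander down. Under ultraviolet, both groups should move deeper, with the algae group still having the shallower median because it starts higher and has a reason to stay. I'd predict that same ordering for both minutes.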